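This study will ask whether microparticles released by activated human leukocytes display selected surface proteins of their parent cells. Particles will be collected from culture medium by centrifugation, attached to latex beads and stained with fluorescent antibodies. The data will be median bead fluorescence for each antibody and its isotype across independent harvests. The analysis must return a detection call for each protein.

The primary comparison for each antibody will be against particles from at least two cell types lacking its antigen. Such particles can stain above both isotype and particle-free controls, so those controls cannot establish specificity. A single negative source may stay dark and conceal the problem. The likeliest explanation is antibody adhering to particles without its target, though debris or clumped antibody could also be responsible.

All preparations will share the same isolation procedure, particle input and antibody concentration. Each run will include an isotype, antibody alone and platelet particles stained for CD41.

Every antibody will also be applied to blocked beads carrying no particles, as blocking is not always effective. If these beads are clean, staining will follow coupling. If they remain fluorescent, we will try staining and washing the particles first and then recheck the background. The negative sources will be retained in either order.

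No fixed multiple of isotype will serve as a threshold. A protein will be called detected only if its signal exceeds every negative across harvests. All others will be recorded as showing no specific staining.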